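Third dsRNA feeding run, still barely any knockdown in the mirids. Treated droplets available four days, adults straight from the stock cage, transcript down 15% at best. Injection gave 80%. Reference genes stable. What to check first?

Check first whether the dsRNA is being degraded by saliva or gut nucleases, a well-known obstacle in mirids. They salivate into their food, so it can be destroyed before it's swallowed. Your injection result shows that the construct and RNAi machinery work.

Run a gel with fresh diet, droplets fed on for 24 hours, and droplets held equally long without bugs. Alongside, give a separate batch droplets containing blue food dye and inspect their guts. Together these help separate the likely causes:

1. Nucleases are destroying it. Loss of the band only in fed-on droplets points to saliva, while loss in both held samples suggests microbes or the diet. If it survives, incubate dsRNA with gut extract for 10 to 60 minutes, using heated extract as a control. Replace droplets at least daily, use sterile sucrose, and try liposome or chitosan formulations for protection.

2. The bugs aren't drinking enough. Adults straight from stock are probably well fed, and a few drinkers get diluted in pooled samples. If little dye shows, starve them overnight, checking that survival holds, and offer 10 to 15% sucrose with no other water source. Run qPCR on individuals that visibly fed.

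3. Too little reaches the target tissue. If they drink and the dsRNA survives, measure gut and carcass separately, since whole-body extracts can hide local knockdown. Try 0.5 to 1 µg/µl if you're below that, as feeding usually needs far more than injection.

4. Age or timing is masking the effect. Use nymphs or newly emerged adults of one age, and sample on days two, four and seven against a dsGFP control.

If one more run with confirmed drinking and protected dsRNA fails, I'd use injection for gene function work. If oral delivery is itself the goal, inject dsRNA against the main salivary and gut nucleases, then feed your target a few days later to see whether that restores knockdown.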